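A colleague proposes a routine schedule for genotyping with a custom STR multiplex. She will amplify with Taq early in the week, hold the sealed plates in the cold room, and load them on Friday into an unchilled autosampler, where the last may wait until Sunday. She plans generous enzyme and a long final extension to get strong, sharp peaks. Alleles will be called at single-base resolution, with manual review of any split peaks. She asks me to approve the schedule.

The change I most want is to stabilize the plates the moment they leave the cycler. Taq does not stop when the program does. In the Y43CS Y-STR kit, a peak about a base beyond the true allele accumulates even in the cold, and at room temperature it takes over susceptible loci in a few days or less. My own view is that the enzyme is adding one more untemplated base after the usual A.

Her multiplex may or may not be susceptible, but her review rule would miss the worst outcome. A fully converted allele is one sharp peak, which is read as a microvariant or as off-ladder. I would revise the plan as follows.

1. She should immediately freeze each product at −20°C, add EDTA to about 3 mM final, or add 30 µL formamide per 10 µL. Formamide suits her weekend queue, as its protection lasts at least ten days at room temperature. If she prefers EDTA, 1 mM is too little to stop the shift completely.
2. She should drop the surplus enzyme and the prolonged extension. Both encourage the longer peak, although cutting back on Taq will not abolish it.
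3. Before relying on untreated storage, she should run a control fresh, then put untreated and stabilized aliquots through the whole cold room and autosampler wait. If both still match the fresh trace, the original storage is acceptable. If the untreated one alone gains a longer peak, stabilization stays.
4. At any affected locus, she should remove an adenylation-promoting 5′ AT tail from the unlabeled primer if it has one. That buys at least a day at room temperature, but stored plates will still need treatment.
5. She should settle doubtful calls from a fresh trace or a new amplification, since denaturing again repairs nothing.

I will approve the schedule with the leaner reaction and with formamide added directly after cycling.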